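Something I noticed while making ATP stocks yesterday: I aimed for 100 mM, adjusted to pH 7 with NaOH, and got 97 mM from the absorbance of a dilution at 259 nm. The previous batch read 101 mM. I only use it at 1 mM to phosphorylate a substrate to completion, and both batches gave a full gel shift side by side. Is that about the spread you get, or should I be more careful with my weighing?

That spread is normal, and your weighing is fine. ATP salts contain variable amounts of water, and pipetting a large dilution can easily account for another few percent. Your reactions contain 0.97 versus 1.01 mM, and the matching full shifts confirm that the difference doesn't matter. Label the tubes 97 mM and carry on.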